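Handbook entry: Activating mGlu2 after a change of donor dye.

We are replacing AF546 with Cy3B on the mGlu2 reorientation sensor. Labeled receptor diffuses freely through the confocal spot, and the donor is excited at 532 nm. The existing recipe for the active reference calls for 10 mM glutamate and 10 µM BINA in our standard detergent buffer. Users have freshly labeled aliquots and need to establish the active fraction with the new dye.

Keep BINA at 10 µM. Its background becomes a concern under 488 nm excitation, where AF488 measurements call for 1 µM. This donor is excited at 532 nm, where the established dose works, so follow the usual procedure.

1. Dilute the receptor to between 30 and 100 pM in buffered saline at pH 7.4 with 0.005% LMNG, 0.0005% CHS and 0.005% GDN. At this dilution, molecules generally cross the focus one at a time.

2. Add 10 mM glutamate and 10 µM BINA. Prepare a second sample with glutamate and an equal amount of solvent, so that any difference can be attributed to the modulator.

3. Measure the routine protein-free blank for each sample at working power. Its rate should be well below the burst-search threshold, which is about 6 kHz for a maximum interphoton time of 0.16 ms. This catches dirty buffer or stray light and supplies the rates for correction.

4. Acquire both samples with the same power and search settings, so that their bursts are selected in the same way.

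5. Correct every channel using corrected counts = raw counts − background rate × burst duration, taking the rate from the matching blank. Even clean samples have dark counts and scatter, and extra donor counts lower apparent FRET.

6. Apply the usual crosstalk and detection corrections for the new dye pair, and determine the fraction of bursts in the active state. Compare this fraction with the AF546 records. Peak efficiencies may move because the Förster radius depends on the dyes, even when the receptor behaves identically.

7. Enter the dyes, excitation wavelength and BINA concentration in the log with the result, so that the next user can reproduce the reference.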